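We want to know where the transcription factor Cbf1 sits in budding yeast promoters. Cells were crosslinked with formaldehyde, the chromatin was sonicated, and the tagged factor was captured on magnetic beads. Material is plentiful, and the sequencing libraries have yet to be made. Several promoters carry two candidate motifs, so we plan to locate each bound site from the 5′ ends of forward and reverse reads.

Elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters to the sonicated ends. The reason follows from how fragments are captured. Each spans the crosslink at position x, so its forward 5′ end lies left of x and its reverse end lies right. With symmetric breakage, the modes fall at x − d/2 and x + d/2, where d is their separation. Therefore x = (forward mode + reverse mode)/2. Ligation preserves this geometry. On-bead Tn5 tagmentation puts both strands' ends on both sides and can favor longer fragments, so x is located less precisely.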